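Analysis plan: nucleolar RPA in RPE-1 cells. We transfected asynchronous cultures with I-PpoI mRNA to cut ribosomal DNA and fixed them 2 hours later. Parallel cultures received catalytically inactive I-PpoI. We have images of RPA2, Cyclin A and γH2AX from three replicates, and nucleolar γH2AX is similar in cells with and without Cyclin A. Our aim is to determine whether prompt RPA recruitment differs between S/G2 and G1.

A single fixation can conceal cell cycle dependence when it comes after about 4 hours or more of nuclease exposure, as G1 cells start acquiring RPA too. Our cells were fixed at 2 hours, with both groups damaged, so the standard comparison is appropriate.

We will set the RPA threshold from the inactive control. Within each Cyclin A group, we will divide RPA-positive damaged cells by all damaged cells, then compare these fractions, paired by replicate. We will report the difference and its confidence interval as the measure of stage dependence at 2 hours.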